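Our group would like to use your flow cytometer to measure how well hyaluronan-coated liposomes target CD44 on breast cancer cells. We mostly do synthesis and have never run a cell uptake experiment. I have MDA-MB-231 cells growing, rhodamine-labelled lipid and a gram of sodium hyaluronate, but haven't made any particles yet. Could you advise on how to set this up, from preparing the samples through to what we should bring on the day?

I'd make one liposome batch, coat half, and test whether free hyaluronan (HA) blocks any extra uptake. Try DOPC/cholesterol/DOPE at 60:30:10 with 0.5 mol% rhodamine lipid, extruded to 100 nm. Activate HA with EDC/sulfo-NHS near pH 6, then couple it to the DOPE overnight at pH 7.5 in amine-free buffer. Check your HA's molecular weight, as around 100 kDa is manageable. Remove free HA by size exclusion, then compare size, zeta potential and fluorescence.

Seed 200,000 cells per well in 12-well plates the day before. Incubate triplicates with coated or uncoated liposomes at about 50 µM lipid for two hours, matching fluorescence. Include untreated cells, wells blocked with 5 mg/mL free HA from an hour beforehand, and an anti-CD44 stain. Flow also counts surface-bound particles, so add a 4 °C set to estimate binding.

Wash three times, detach with Accutase or EDTA because trypsin can cleave CD44, and resuspend in 300 µL cold PBS with 1% BSA.

Bring strained samples on ice in the dark, DAPI for viability, single-colour controls and spare untreated cells. Send us your rhodamine's spectrum when booking so we can confirm the laser, ideally 561 nm. We'll compare median fluorescence from 10,000 live single cells per sample. Start with a small pilot, then repeat on three separate days.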